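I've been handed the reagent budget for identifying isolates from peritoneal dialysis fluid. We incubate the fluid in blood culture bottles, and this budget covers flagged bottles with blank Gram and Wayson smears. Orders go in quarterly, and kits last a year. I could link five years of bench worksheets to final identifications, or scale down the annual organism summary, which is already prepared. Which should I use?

I'm budgeting for things that have slipped past two tests of the same type. Wherever tests have a prerequisite in common, whatever lacks it can escape them all. I remember that a repeat protein in mouse tissue can go unstained by two antibodies despite being present in extracts, possibly because its shape conceals it from both.

My two stains each need enough organisms in a small sample of broth. If one group often falls short, the annual summary will understate its share, and I'll buy the wrong kits. In adult blood cultures, the limited evidence is that yeasts, largely Candida albicans, account for about half of the isolates that both stains miss. They may be too sparse or clumped to sample reliably. I can only suspect the same of dialysis fluid.

I'll use the worksheets, since unequal miss rates can overturn a ranking by prevalence. For each group I'll count those seen on the original Gram (G), only on Wayson (W), and on neither (M), keeping C. albicans separate. W/(W+M) gives the rescue rate, and M/(G+W+M) the double-miss rate. I'll order according to each group's share of M, with some yeast identification supplies in reserve if the counts are too small to rank.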